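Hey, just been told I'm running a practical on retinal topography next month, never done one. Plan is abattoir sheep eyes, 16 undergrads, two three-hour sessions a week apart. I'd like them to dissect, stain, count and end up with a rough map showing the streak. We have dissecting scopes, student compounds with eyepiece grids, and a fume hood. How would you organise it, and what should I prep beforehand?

I'd have eight pairs dissect and mount in week one, then stain and count in week two, with the slides drying in between. Do a full trial now and keep the best slides as backups.

1. Order about 20 eyes, allowing for practice and casualties, and check local rules on animal by-products. Ask for some eyelid left on to help with orientation.
2. On collection day, mark dorsal, remove the cornea and lens, and fix in 10% buffered formalin for 24 to 48 hours in the hood. Store in cold PBS and rinse well before class.
3. Prepare double-subbed 50 × 75 mm slides, large coverslips, soft brushes, 0.1% cresyl violet, alcohols, clearing agent and mountant. Calibrate the grids with a stage micrometer, and print a sheet showing ganglion cells versus glia and small amacrine cells.
4. In session one, demonstrate for 20 minutes, then have students notch the dorsal edge, free the retina under buffer, cut it from the optic nerve head and remove the vitreous. They make four or five relief cuts, mount it ganglion side up and trace the outline onto graph paper.
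5. Between sessions, leave the slides in formalin vapour overnight to help them stick, then air dry.
6. In session two, allow an hour to rehydrate, stain for about five minutes, differentiate, dehydrate, clear and coverslip in the hood. Use the timings from your trial.
7. Spend 80 minutes counting about 50 fields per pair at 400x, along three dorsoventral transects. Use 1 mm steps near the streak, just dorsal to the optic disc, and wider steps elsewhere. Students then convert to cells/mm², colour their maps and compare them.

Leftover vitreous is the likeliest spoiler because it blocks the stain, so inspect every retina before mounting. Have students mark faintly stained patches as missing data, since low counts there can put false gaps in the streak, and hand out a backup slide if the streak itself is faint. Wet mountant also ends up on objectives, so if you can spare an afternoon, stain and coverslip midweek yourself and let students stain a spare piece in class.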